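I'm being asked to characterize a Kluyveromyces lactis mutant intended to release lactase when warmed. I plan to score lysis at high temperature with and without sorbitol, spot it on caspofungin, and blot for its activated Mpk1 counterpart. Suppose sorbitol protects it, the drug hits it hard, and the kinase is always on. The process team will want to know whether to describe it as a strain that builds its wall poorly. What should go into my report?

Readouts like these arise when a wall is under stress, whatever the source. In diploid Saccharomyces cerevisiae S288c, losing RGC1 and RGC2 produces all of them through glycerol retention, probably by raising turgor. Those cells actually lyse more slowly in Zymolyase than their parent. Whether glycerol does this in K. lactis is unproven, but it gives me a place to start.

My key number is therefore intracellular glycerol divided by A600, from mutant and parent growing unstressed in YPD at log phase. S. cerevisiae fps1Δ can confirm that my assay detects an excess.

I'll also suspend washed, 30°C-grown cells in water at about 0.7 A600 and track clearing with 150 µg/ml Zymolyase 20T, including the parent and enzyme-free tubes. That tells me only how digestible they are.

Should glycerol be several times normal, I'll block its synthesis, the equivalent of deleting both GPD1 and GPD2, and repeat my three assays. A known wall mutant gets the same block, since rescue might be nonspecific. Should glycerol match the parent's, I'll report wall construction or signaling as the lead.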